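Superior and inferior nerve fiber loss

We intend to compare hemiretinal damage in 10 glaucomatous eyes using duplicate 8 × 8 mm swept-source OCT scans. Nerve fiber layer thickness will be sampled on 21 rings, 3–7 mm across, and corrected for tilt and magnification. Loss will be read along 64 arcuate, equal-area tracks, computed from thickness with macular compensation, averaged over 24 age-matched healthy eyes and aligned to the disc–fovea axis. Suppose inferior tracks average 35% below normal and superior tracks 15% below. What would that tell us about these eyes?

The signal begins as a segmented layer containing axons, glia and vessels. When axons die, much of the other tissue stays behind, so percentage thinning tends to understate axon loss. This affects both halves and is more likely to compress their difference than to create it.

Thickness then passes from rings into tracks defined by healthy eyes, so disease cannot redraw the boundaries. An individual's bundles may nevertheless lie off the template, producing apparent loss in one track and a surplus in its neighbor. Averaging over a hemiretina recovers most of that displaced tissue. Creating a 20-point gap from symmetric loss would require roughly a tenth of one half's normal tissue to be assigned to the other, which is unlikely after disc–fovea alignment and tilt correction. Finally, comparing each track with its own normal value accounts for ordinary superior–inferior asymmetry.

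These eyes therefore show, on average, nerve fiber loss in both halves, with substantially greater damage inferiorly. This fits the usual vulnerability of the inferior disc in glaucoma and predicts worse superior visual fields. The percentages describe tissue loss rather than exact axon counts, and the pattern need not hold in every eye.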